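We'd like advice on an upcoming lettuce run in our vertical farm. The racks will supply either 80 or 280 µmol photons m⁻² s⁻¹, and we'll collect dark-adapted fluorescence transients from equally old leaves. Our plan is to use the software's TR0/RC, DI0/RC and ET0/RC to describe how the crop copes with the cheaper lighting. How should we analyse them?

What stands out is that you are comparing per-centre fluxes across different growth irradiances. The standard calculation assumes each photosystem II unit keeps its excitation to itself. Yet in Phalaenopsis 'Edessa', estimated sharing rises under weak light, and accounting for it can overturn a ranking or take away its significance. For lettuce this is an open question, which you can examine without further measurements.

Save the raw signals at 50, 100 and 300 µs, plus FJ (2 ms) and Fm (peak). Add four spreadsheet columns:

W = (F100 − F50)/(FJ − F50)
WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5)
VJ = (FJ − F50)/(Fm − F50)
C = (WE − W)/[VJ × W × (1 − WE)]

In every row, multiply the three fluxes by that row's 1 + C. Put the original and adjusted columns through the same analysis. Both deserve a hearing, because a different mix of PSII types could also move C.

Where 1 + C is alike across treatments and the analyses concur, use the software's figures. If not, report both sets, note which findings hinge on the model, and judge the cheaper lighting on those that survive either way.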